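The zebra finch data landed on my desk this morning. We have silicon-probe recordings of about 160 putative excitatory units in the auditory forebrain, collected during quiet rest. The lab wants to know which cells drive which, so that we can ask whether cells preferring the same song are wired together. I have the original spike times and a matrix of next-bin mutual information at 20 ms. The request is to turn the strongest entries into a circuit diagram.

What does a strong entry actually tell me? It says one cell predicts another, possibly by predicting its silence. Even among excitatory cells, many leading pairs could be anticorrelated, and most of those would be unconnected. Clearing them out may multiply the usable connections several times, more than I expect from background correction.

So direction comes first. From binarized trains I'll count source-then-target outcomes: both fire (n11), neither fires (n00), source only (n10) and target only (n01). Each score takes the sign of n11·n00 − n10·n01. I'll plot the original scores against lagged correlation, note what share of the tail is negative, and retain the positives. I can't call the rest inhibition, since a lack of excitation could produce them.

Before discarding, I must look at timing, because a mismatched lag can turn a true synapse negative. If the spikes are precise and delays differ, I'll rebin near 1 ms, scan lags, and read each sign at the cross-correlation peak. That hasn't been validated together with the corrections below.

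Then I'll raise the surviving scores to the power giving the least skew. I'll regress them on the product of the sender's mean outgoing and receiver's mean incoming scores, both computed without that pair. Each residual gets divided by sqrt(max(v, median v)), with v the product of the sender's outgoing and receiver's incoming residual standard deviations.

This recipe rests on one kind of simulated network, so I need finch-like simulations to settle width, lag and threshold. I'll track connections found at fixed precision after every stage, judging recovery against synapses whose target ever fired in the source's bin or the next. Any clustering comparison between song-preference groups will use equal edge densities. The diagram's caption will say that it shows candidate active excitatory connections.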